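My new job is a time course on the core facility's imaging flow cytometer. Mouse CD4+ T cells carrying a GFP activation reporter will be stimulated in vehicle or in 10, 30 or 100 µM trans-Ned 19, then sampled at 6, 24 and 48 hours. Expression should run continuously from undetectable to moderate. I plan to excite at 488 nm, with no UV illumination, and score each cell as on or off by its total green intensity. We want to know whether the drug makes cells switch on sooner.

A hasty analysis could report earlier activation in cells that have made no extra GFP. In conventional flow cytometry, trans-Ned 19 adds green signal to mouse CD4+ T cells without any UV excitation. My dim cells will crowd the threshold, and any negative cell nudged past a line drawn on vehicle would be scored as on. I cannot assume the imaging instrument will see the same shift, so I need to look.

First, I will get CD4+ T cells from mice of the same background without the reporter. I will stimulate them in vehicle or 100 µM drug, keeping the solvent concentration equal. Measuring drug in medium alone would not do, since I would miss the signal if it comes from a change in the cells' own autofluorescence.

Next, I will harvest these controls at all three times and wash and acquire them exactly like the reporter cells, with the same laser power, magnification and intensity mask, and still no UV. At each time I will draw a threshold on the vehicle controls and apply it to the treated ones. I am looking for a displaced distribution or a larger fraction above the line.

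If they match, one threshold per time point will serve all doses. If they differ, dose-specific thresholds seem a sensible response, though I would not promise that they give a more accurate curve. For those, I need reporter-free cells at 0, 10, 30 and 100 µM for each harvest. I will set every threshold by the same rule, say the 99.5th percentile, and use it only on reporter cells with that dose and exposure time. An increase that remains deserves attention, as background and real induction can occur together.

I will book the reporter-free pilot first and let it decide how many thresholds the time course gets.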